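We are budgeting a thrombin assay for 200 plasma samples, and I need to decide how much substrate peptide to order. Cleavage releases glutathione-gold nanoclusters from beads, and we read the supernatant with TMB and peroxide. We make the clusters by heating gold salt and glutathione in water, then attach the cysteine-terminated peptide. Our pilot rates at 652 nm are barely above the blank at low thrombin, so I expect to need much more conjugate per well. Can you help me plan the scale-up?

Hold the order until you have repeated the pilot with clusters grown in base. Your unadjusted synthesis runs near pH 2 and gives about a thirtieth of the activity available at pH 10. Scaling it up would spend peptide to compensate for a weak label.

1. Mix HAuCl₄ and glutathione at final concentrations of 2 mM and 3 mM. Before heating, add seven NaOH equivalents per gold and check for pH 10.
2. Stir for 24 hours at 70 °C.
3. Add peptide to the crude product at about 0.5 mM, heat for 12 more hours, then purify and load the beads.
4. Run thrombin standards with both conjugates. Cleave in your usual buffer, but develop the color at about pH 3.
5. Find the lowest loading that distinguishes your target thrombin level from the blank.

Multiply the crude volume consumed per well by the total wells, including replicates and standards. Order 0.5 µmol peptide per mL, plus a reserve.

A finished sensor may gain only severalfold, and supporting evidence is sparse, so budget from the new pilot.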